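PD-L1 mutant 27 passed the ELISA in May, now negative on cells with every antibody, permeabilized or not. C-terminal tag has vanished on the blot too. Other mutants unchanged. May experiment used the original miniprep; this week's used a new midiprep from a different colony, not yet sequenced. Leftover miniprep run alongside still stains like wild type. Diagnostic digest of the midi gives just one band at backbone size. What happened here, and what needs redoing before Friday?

Your midiprep is almost certainly empty vector, or a plasmid that has lost most of the insert. Assuming your digest should release the insert, a lone backbone band explains why the tag and every epitope disappeared together. The new colony probably came from a mixed original prep or a stray transformant. Mutant 27 itself looks fine, since the miniprep still stains like wild type, and the May result stands.

Only the prep and this week's experiments that used it need redoing:

- Today, retransform about 1 µL of the original miniprep and send some for whole plasmid sequencing to confirm the mutation. Take the midi out of circulation, along with any glycerol stock from that colony.
- If there is enough miniprep left, transfect with it today too, alongside wild type and empty vector. About 0.5 µg per well of a 24-well plate is enough, with separate wells for staining and the blot.
- Tomorrow, pick four to six well separated colonies. Miniprep and digest them the next morning, using wild-type plasmid as the control, and sequence one or two with the right insert.
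- At 24 to 48 hours after transfection, repeat the surface stain, permeabilized stain and tag blot. If your side-by-side miniprep run already covered these with controls, it counts as a replicate and may be all you need for Friday.

If the original DNA is running out, reserve some for the transformation and transfect the new digest-positive minipreps while sequencing is pending. Reading those at 24 hours makes it about four days from transformation to data, so don't wait for another midi. If many colonies lack the insert, screen more, and switch to a stable strain at 30°C if deletions keep appearing.

Record the midi results as a failed DNA prep so they don't get scored as loss of binding. When you scale up again, grow the midi and make the glycerol stock from the same verified culture.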